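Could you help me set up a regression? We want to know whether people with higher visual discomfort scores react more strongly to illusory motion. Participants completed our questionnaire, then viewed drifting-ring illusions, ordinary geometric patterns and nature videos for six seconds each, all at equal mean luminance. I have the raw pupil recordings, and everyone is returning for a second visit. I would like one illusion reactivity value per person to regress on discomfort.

Your trials last six seconds, but the distinctive response to an illusion may be a constriction that is already reversing at one second. That determines what your reactivity value means. If you follow the habit of removing the opening second or two as light reflex, someone with a deep dip and full recovery could score the same as someone who never reacted. The regression cannot restore that difference.

First, subtract the pretrial baseline and average over 0-6 s in every condition. Use each person's illusion mean minus their control-pattern mean as the primary value.

Second, plot the categories without looking at discomfort scores. They may part at about 350-500 ms. You can trim the shared portion if pilot recordings establish its length, although keeping it costs little.

Third, fit diameter = a + b × time at roughly 400-650 ms. Negative b indicates constriction. Take each person's illusion slope minus their control slope as a second planned outcome. This matters because a six-second average greatly dilutes a brief dip.

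Fourth, specify 0-2 s and 2-6 s means in advance. Show complete traces beside the regressions, and report whether omitting the first second alters the answer. Inspect absolute size wherever traces flatten, as there is little room for dilation near 8 mm.

Fifth, make sure each ring image has a control that looks motionless but shares its luminance, colours and shapes, and preferably its contrast and spatial frequency. Record any missing pairs at the return visit.

Sixth, collect motion ratings for each image after that recording. Compare viewers who saw drift with viewers of the identical image who did not, and verify similar fixation stability.

Support for a perceptual cause is still slight, so describe any association as stimulus-specific unless these controls justify more. The timings are also provisional. Shared early traces do not show that the reflex is over, and it may dominate longer if your images are brighter than the screen before them.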